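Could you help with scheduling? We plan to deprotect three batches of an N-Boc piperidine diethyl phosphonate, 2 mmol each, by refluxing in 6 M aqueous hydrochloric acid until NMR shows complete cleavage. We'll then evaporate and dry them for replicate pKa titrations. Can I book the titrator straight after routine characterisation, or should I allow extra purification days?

Removing ethyl groups beside a newly exposed amine gives me brief pause, because reactive conditions can do more than their assigned job. Dimethyl disulfide and iodine, for instance, are meant to add across a lipid's double bond, but can replace a neighbouring acetate instead.

With dry bromotrimethylsilane, your compound would release ethyl bromide, which can alkylate the amine even without added base. That route calls for 3-mercaptopropyl silica plus triethylamine. However, alkylation needs unprotonated nitrogen, and your large excess of aqueous acid keeps the piperidine protonated throughout.

Go ahead and book. Evaporate the acid, dry the hydrochlorides to constant weight, characterise them as usual and titrate all three.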